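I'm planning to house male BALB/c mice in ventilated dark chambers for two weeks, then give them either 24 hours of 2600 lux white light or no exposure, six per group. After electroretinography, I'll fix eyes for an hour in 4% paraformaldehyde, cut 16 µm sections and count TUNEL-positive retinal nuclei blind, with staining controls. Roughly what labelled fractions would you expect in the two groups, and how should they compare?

I'd expect almost no labelling in the unexposed mice, roughly 0.1% of nuclei or less, and far more after light exposure. As a rough estimate, 10 to 40% of outer nuclear layer nuclei could be positive in the worst-affected regions if you collect within a day or so of the exposure ending. The percentage across all retinal layers and the whole section will be lower. I'm much surer of the direction than of the exact figure.

BALB/c mice are very susceptible because they have no pigment to screen the light, and their RPE65 variant supports rapid rhodopsin regeneration, allowing repeated bleaching. Dark housing sensitises them further, so 2600 lux for 24 hours should kill many rods. The signal should sit mainly in the outer nuclear layer, usually most heavily in the superior central retina, with little in the inner layers.

Could the fortnight of darkness itself be killing cells? It would have to cause substantial ongoing death to obscure this comparison, and healthy mature photoreceptors survive that long in the dark perfectly well. Besides, both groups get the same dark housing, so any small contribution would appear in your unexposed baseline. It couldn't account for the excess after light, and I wouldn't add a group for it.

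Thinking about the size of the signal, TUNEL catches cells that are dying at the moment of fixation, so the fraction will depend on when you collect. It should be high over the first couple of days and then fall as the dead cells are cleared. Your fixation and section thickness are suitable, and counting matched regions at one time point should give a clear separation with six mice per group. The electroretinograms should agree, with reduced a- and b-wave amplitudes in the exposed animals and normal responses in the controls.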